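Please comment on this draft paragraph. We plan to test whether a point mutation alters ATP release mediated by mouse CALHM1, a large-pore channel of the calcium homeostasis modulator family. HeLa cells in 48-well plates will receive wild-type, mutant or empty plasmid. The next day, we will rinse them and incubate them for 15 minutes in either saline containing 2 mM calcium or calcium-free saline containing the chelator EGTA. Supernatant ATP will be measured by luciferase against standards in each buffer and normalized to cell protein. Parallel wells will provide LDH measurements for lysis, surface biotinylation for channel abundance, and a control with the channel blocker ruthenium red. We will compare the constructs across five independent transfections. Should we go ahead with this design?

Your comparison depends on a difference in supernatant ATP reflecting CALHM1, so I considered what else could produce one.

Removing extracellular calcium is a known way to open CALHM1, but it can also open connexin hemichannels and loosen cells, and rinsing can itself release ATP. HeLa cells are known to express little connexin, and your empty-plasmid wells undergo the same handling, so these routes would appear as background. Ruthenium red is not selective, but inhibition of a signal that also depends on the CALHM1 plasmid and on calcium removal is persuasive. Cell rupture could mimic release, particularly with a toxic mutant, and your LDH wells address that.

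The assay could create an apparent calcium effect, because luciferase is sensitive to divalent ions and buffer composition. Standards made in each buffer remove that explanation. A mutant that reaches the membrane poorly could look like one that conducts poorly, but surface biotinylation lets you distinguish those outcomes. Protein normalization accounts for differences in cell number, and five independent transfections guard against one unusually efficient day.

The subtler possibility is a mutant that stays open in culture medium and drains cellular ATP overnight, so that it responds weakly to EGTA and looks like a loss of function. However, fed cells continually regenerate ATP, and a leak severe enough to exhaust them should show up as raised release in 2 mM calcium, raised LDH or reduced cell protein. You already measure all three, so such a mutant is unlikely to pass as a simply inactive channel.

Breakdown of ATP during the 15 minutes could lower the absolute values, but it should act similarly across constructs in the same cell line. The assay also cannot separate altered gating from altered ATP permeability, though your paragraph asks only whether release changes and does not need that distinction.

I am fairly confident that the plausible false explanations are either controlled or would reveal themselves in your existing measurements. Go ahead with the design as written.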